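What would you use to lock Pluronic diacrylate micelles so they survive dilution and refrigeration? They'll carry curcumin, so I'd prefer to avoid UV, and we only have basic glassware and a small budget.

I'd use ammonium persulfate and TEMED, which are cheap and need only a septum-capped flask. Assuming F127, bubble nitrogen through a 1 to 2% solution for 30 minutes, warm to 40 °C, add about 10 mM of each and leave overnight. Staying dilute limits bridging between micelles. Dialyse, then check by DLS that particles survive dilution and chilling.

If they fall apart, add pentaerythritol tetraacrylate at 5 to 10% of the polymer mass to reinforce the cores, and initiate with AIBN at 65 °C.

Load the curcumin afterwards, because it scavenges radicals and would be degraded. Drip it in from ethanol at 37 °C, starting at 2% of the polymer mass, and spin out any crystals. Even locked cores hydrate in the fridge and can shed curcumin, so load shortly before use.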